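A membrane biochemist naturally assumes that a protein with a lipid anchor will move into detergent when an extract separates into oily and watery layers. Aggregated proteins, however, partly stay in the water, probably because their lipid is buried. Unfold them with guanidine and nearly all cross over.

Any test that needs contact with one part of a molecule can miss that part when molecules pack together.

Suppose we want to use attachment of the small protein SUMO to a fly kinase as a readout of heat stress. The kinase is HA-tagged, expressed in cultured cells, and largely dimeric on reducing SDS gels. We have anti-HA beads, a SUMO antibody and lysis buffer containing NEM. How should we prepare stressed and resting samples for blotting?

Subunits that cling together through electrophoresis may still have surfaces that no probe can touch. The dimer resembles the aggregate, with SUMO in the position of the lipid. Modification would be underestimated most wherever the dimer is most abundant, so a change in assembly could pass for a change in SUMO attachment.

An SDS-resistant kinase dimer can hide SUMO even while another antibody shows a strong band, so convert it to monomers before probing. Here the tool is extended time in loading buffer, with no guanidine needed. Divide the washed beads and keep one portion as an intact reference. Incubate the rest in 2× buffer containing 4% SDS and 200 mM DTT. No universal time is known, so try 5, 15, 30 and 60 minutes at 95°C. Choose the gentlest treatment that moves nearly all HA signal from dimer to monomer in both groups, then look for SUMO about 15–20 kDa above the unmodified subunit.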